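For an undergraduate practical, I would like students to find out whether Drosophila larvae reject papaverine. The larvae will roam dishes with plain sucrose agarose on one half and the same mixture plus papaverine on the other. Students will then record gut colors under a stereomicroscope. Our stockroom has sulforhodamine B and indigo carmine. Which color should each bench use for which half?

Have every bench color the papaverine half with sulforhodamine B (0.5 mg/mL) and the plain half with indigo carmine (0.25 mg/mL), with nobody reversing them. The blue dye grows less visible in papaverine food, so reversed dishes can conceal papaverine meals. Students would count too few feeders and infer too much rejection, even after pooling with other benches. Include papaverine-free dishes with both colors to reveal dye preference. How much this matters in larvae is uncertain, so before class, let blue food stand with and without papaverine for the full preparation and lesson time, and compare them.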